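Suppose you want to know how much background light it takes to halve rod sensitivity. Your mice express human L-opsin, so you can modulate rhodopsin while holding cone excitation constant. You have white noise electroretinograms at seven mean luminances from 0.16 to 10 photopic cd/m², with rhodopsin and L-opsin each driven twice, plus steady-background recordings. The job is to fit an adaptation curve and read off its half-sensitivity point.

Ordinarily, you would find a trough and the following peak at every level, then fit all seven amplitudes. But some of those troughs may be impostors. At about 2.5 to 10 cd/m², the rhodopsin response can resemble an upside-down cone response of nearly full size. Its inverted peak, near 40 ms, passes for the rod N1, props up your curve's tail and distorts the half-sensitivity point.

So settle polarity before measuring anything. Cross-correlate each recording with the modulated pigment's excitation, treating the steady-background noise identically. For traces that exceed noise and repeat well, calculate signed correlations with the dimmest rod response and with the negated L-opsin response at matching luminance. Squaring would hide the reversal.

Fit only levels with the rod shape, a trough near 32 ms and a peak near 60 ms. Display inverted levels separately, neither flipped nor set to zero. If the remaining points cannot constrain the fit, record more dim levels.

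Laboratories have had mixed results here, so check whether and where your own traces turn over.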